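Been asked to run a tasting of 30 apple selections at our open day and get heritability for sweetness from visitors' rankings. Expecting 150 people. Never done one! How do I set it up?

Give each visitor two sets of three apples and ask for the sweetest and least sweet in each set. With 150 people, that gives 30 tastings per selection without tiring anyone. If queues are a worry, one set each is workable, though less precise.

Generate the sets beforehand with an incomplete block design, for example in ClimMob, balancing pairings and serving order. Print numbered cards with three-digit sample codes, arranged so that every ten sets cover all 30 selections, which protects you against low turnout. Save the code key and print some spare cards.

The fruit sampling matters most for heritability. Use two or three separate trees per selection if you have them, ideally from one randomised orchard, and track which tree and apple each piece came from. Six apples per selection, cut into eighths, is ample. Pick at comparable maturity using a starch iodine test, store cold, and serve at room temperature. Take Brix readings as a cross-check, though acidity also affects perceived sweetness.

On the day, have about four helpers cutting, serving and checking cards. Peel the pieces so colour gives no hints, cut just before serving, and offer water between samples. Say "sweetest, not your favourite", and ask about apple allergy. A rehearsal with ten colleagues will catch most snags.

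For analysis, fit a Thurstonian ranking model with selection and tree within selection as random effects. Selection variance divided by the total of selection, tree and residual variance gives broad-sense heritability for a single tasting. Report the selection-mean version too, with intervals, which will be fairly wide with 30 selections. The PlackettLuce package in R is an easier route to a league table, but the raw variance of its scores includes estimation error.

If you have only one tree per selection, run the same tasting but call the result repeatability, an upper limit on heritability, because tree and genotype effects cannot be separated.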